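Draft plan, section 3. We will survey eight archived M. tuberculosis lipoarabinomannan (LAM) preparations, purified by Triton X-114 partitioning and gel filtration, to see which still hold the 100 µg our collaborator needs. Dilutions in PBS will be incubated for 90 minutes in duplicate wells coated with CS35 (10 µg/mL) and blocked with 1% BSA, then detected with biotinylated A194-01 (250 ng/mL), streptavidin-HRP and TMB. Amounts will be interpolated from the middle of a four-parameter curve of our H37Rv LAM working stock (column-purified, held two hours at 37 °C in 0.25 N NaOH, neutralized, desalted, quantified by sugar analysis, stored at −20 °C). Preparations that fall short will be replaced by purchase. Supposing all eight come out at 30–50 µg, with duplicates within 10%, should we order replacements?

To reach 100 µg, your preparations would have to be underestimated by a factor of 2 to about 3.3. Pipetting scatter will not do that with duplicates within 10%, and reading from the middle of the curve makes a fitting error unlikely. A hook effect is also improbable, assuming you wash before adding the detector. Residual Triton could interfere, but gel filtration and dilution count against it. Real depletion is possible, although eight separate preparations landing in such a narrow range makes me look at what they share, which is the standard.

Sugar analysis should give that stock a sound mass. However, the interpolation also requires a microgram of it to give the same signal as a microgram of archived LAM, and nothing here has tested that. Two hours in 0.25 N NaOH at 37 °C removes ester-linked groups, including the anchor's fatty acids and succinates on the arabinan. Your archived material, as described, had no such treatment and should retain them. Acylated LAM can form micelles, and substituents near the arabinan ends may affect recognition by these antibodies, so both capture and detection could differ from the standard.

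Can I tell which way? Aggregation or masked epitopes could lower the signal, while multivalent particles could raise it. I therefore cannot say that you have more LAM than the assay reports, only that all eight results risk the same bias, which tight duplicates would never reveal.

The cheapest way to find out is to measure the samples as you measured the standard. They are purified, and sugar analysis is essentially indifferent to acylation and typically needs only a few micrograms. Agreement with the ELISA would confirm the shortage, while substantially more carbohydrate would put the calibration in question.

So do not order yet. Run the same sugar analysis on small aliquots of two or three preparations. If it also gives 30 to 50 µg, buy the replacements, and if it disagrees, assay all eight that way and replace only those below 100 µg. I am confident the ELISA alone does not justify the purchase, though the shortage may prove real.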